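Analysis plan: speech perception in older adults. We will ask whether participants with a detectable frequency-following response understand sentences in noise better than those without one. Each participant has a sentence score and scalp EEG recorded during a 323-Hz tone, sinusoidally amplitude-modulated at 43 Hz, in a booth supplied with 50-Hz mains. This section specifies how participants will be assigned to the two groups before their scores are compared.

The obvious grouping uses the 323-Hz peak alone. However, healthy listeners can respond detectably only at a sideband, the carrier plus or minus the modulation rate, so that rule could put responders in the wrong group.

We will therefore test 280, 323 and 366 Hz, none of which is a mains harmonic. In each participant's averaged response, we will compare power at each target with mean neighboring noise power using an F test. Anyone reaching p < 0.05/3 at any target joins the responder group. Only those passing none will be classed as "not detected."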